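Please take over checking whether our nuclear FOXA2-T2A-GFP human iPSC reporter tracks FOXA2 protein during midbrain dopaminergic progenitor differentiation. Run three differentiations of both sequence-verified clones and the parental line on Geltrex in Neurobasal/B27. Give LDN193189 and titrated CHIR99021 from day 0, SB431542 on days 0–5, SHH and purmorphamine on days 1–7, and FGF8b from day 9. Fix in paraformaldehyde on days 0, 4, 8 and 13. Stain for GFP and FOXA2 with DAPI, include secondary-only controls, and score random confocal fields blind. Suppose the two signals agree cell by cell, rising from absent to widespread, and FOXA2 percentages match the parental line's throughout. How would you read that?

What we measure is antibody fluorescence in two channels over the same nucleus, so we should consider whether a faulty reporter could produce this agreement. If GFP fluorescence leaked into the FOXA2 channel, or a secondary antibody recognised the wrong primary, we could be counting one signal twice. Secondary-only controls address background and autofluorescence, but would miss those problems.

The parental line covers them. It contains no GFP, yet gives the same FOXA2 percentages, so the FOXA2 signal does not depend on the reporter. Because it receives the same stains, leakage in the other direction would show up there as apparently GFP-positive nuclei. The negative day 0 cells also argue against general nuclear stickiness or constitutive reporter expression.

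Might the FOXA2 antibody be recognising FOXA1, which also appears in floor plate cells? GFP reports translation from the sequence-verified FOXA2 locus independently of that antibody, so agreement in individual cells as expression rises makes this a poor explanation. Editing could also have disturbed FOXA2 induction, but two clones following the parental time course argue against a substantial effect. Incomplete T2A skipping would leave some fusion protein, which would still mark cells making FOXA2.

GFP can outlast its partner, because the two proteins degrade separately. That would matter where FOXA2 switches off, and would leave cells positive for GFP alone. We see no such population, and our question concerns a period of rising expression. Likewise, FOXA2 alone does not establish dopaminergic identity, but we are only asking whether GFP follows it.

I would read this as good evidence that the reporter, detected by staining, faithfully marks FOXA2-positive cells at the sampled stages through day 13, without evidently altering their induction. I am fairly confident that the risk of false agreement is low, and we should go ahead as planned.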